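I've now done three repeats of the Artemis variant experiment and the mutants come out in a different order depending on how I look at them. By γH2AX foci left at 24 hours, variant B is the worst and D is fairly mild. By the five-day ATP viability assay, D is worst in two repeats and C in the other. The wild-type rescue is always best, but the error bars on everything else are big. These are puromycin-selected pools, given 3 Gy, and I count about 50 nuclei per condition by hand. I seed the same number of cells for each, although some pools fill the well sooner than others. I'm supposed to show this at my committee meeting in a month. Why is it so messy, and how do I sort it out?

My best bet is that growth differences are scrambling the ATP assay. Over five days, faster pools plateau in the unirradiated wells, which inflates their apparent survival. Uneven Artemis expression within pools adds noise, and 50 nuclei is too few to rank similar variants.

This week, blot for Artemis and check the fraction of expressing cells by immunofluorescence. If expression differs widely, sort or rederive the pools if time allows, bearing in mind that a variant may be unstable. Also start clonogenic assays at 0, 1, 2 and 4 Gy, including empty vector and wild-type rescue. Normalizing to each pool's plating efficiency largely removes the growth problem, and three staggered repeats fit into three weeks. If your cells won't form colonies, seed the ATP assay so that untreated wells remain subconfluent on day five.

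For foci, count at least 200 nuclei automatically in Fiji or CellProfiler, starting with your existing slides, and subtract unirradiated counts. In new runs, score cyclin A-negative cells to avoid replication-associated γH2AX.

Foci report signaling, so a variant like D might lose them while breaks persist, and 53BP1 shares that pathway. Before ranking repair, run neutral comets on every pool at 0 and 24 hours, subtracting unirradiated tails and scoring foci alongside. Pilot around 20 Gy. Comets can miss small defects, so a negative won't prove complete repair.

Show your committee each repeat as a point, and group variants as wild-type-like, intermediate or null-like, since their order may be unresolvable. If B and D still disagree, that could be real, because foci clearance and survival are different endpoints. Your consistent wild-type rescue is already a result worth showing.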